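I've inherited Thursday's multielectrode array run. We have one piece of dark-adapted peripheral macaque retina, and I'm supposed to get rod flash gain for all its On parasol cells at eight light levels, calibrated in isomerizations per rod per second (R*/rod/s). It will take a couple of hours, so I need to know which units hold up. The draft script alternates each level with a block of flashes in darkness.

Those interleaved blocks could fool me. Darkness suppresses weak responses nonlinearly, leaving gain just under its peak, and exposure seems to loosen that suppression even with negligible bleaching. A fading unit could look steady.

My first background exposes every cell at once, so all dark flashes, at several strengths, must precede it. Straight afterward I'll run fixed flashes on 0.05 R*/rod/s, where weak responses are linear, and repeat them after every level. I'll drop stretches where a unit's gain on that background stays shifted beyond trial noise.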